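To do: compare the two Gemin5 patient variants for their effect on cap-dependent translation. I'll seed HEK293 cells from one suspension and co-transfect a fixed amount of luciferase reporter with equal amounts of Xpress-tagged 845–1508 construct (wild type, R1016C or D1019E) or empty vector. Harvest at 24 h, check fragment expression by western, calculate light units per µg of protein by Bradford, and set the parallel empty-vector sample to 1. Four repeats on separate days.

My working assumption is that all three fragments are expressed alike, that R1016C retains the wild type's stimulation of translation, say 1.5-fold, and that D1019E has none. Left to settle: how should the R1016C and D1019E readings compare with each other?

Each reading is luciferase activity divided by total protein, then divided by the same quantity for empty vector. The two variants share that day's reference, so it cancels when they are compared with each other. Any relief from expression burden in the empty-vector cells could shift both values relative to 1, but equally expressed fragments differing by one residue should impose almost the same burden.

The Bradford denominator deserves a closer look. If the fragment stimulates cap-dependent translation generally, it could raise total protein as well as luciferase and hide part of the effect. Erasing the difference would require R1016C wells to contain 50% more protein than D1019E wells at harvest. That is unlikely within 24 hours. Luciferase is made entirely after transfection, in cells that mostly also received the fragment, whereas total protein includes pre-existing material and untransfected cells, and the fragment takes hours to accumulate. Even a rough allowance of 10–15% extra protein would leave a ratio of about 1.3–1.4, and an effect that favours the reporter would be reduced less.

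Normalising to protein also leaves differences in DNA delivery uncorrected. To create or erase the contrast, these would have to be about 1.5-fold and consistently associated with one construct. A common cell suspension, fixed DNA amounts and nearly identical plasmids make that unlikely, and similar fragment levels on the western would provide a further check.

On the stated assumptions, R1016C should read about 1.5, like wild type, and D1019E about 1.0, like empty vector. R1016C should therefore be about 1.5 times D1019E, or equivalently D1019E should be about one third lower, with at most a modest narrowing from the protein normalisation.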